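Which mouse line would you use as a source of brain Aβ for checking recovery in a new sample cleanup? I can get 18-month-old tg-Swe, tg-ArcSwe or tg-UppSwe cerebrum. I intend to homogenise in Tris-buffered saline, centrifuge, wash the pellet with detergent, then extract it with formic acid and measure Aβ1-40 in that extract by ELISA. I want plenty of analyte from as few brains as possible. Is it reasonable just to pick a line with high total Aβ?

Yes, use tg-ArcSwe or tg-Swe. Total burden is a poor guide among these lines when you want aggregates in a 16,000 g saline supernatant, measured with 3D6 as both antibodies. There, tg-UppSwe comes first despite its low total Aβ. You are measuring Aβ1-40 extracted from the pellet with formic acid, and for that the high-burden lines are the right source. Little Aβ1-40 deposition is the main reason tg-UppSwe has such a low total in the first place.

An ordinary sequential extraction will do the job.

1. Weigh cerebrum from a few animals of your chosen line, and include a wild-type brain as a blank.
2. Bead-homogenise at 1:5 tissue to Tris-buffered saline, keeping the samples cold.
3. Centrifuge for one hour at 16,000 g and 4 °C. Remove the supernatant and keep the pellet.
4. Resuspend the pellet in your detergent buffer, spin again and remove the wash. Use the same conditions for all samples.
5. Extract the remaining pellet with formic acid according to your usual protocol, working in a fume hood with acid-compatible tubes. Clear the extract by centrifugation.
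6. Neutralise an aliquot and dilute it into assay buffer, since residual acid interferes with antibody binding.
7. Run several dilutions in the Aβ1-40 ELISA against standards in matching buffer. Make sure the antibodies recognise the peptide variant in your line.
8. Correct for dilution and tissue weight. Then pool the extracts and measure equal portions with and without cleanup. Recovery is the amount after cleanup divided by the amount in the untreated portion.

Record the buffers and spins so that the next batch is comparable. You have no need to compare supernatants at two speeds, as that would describe material you are setting aside. Order whichever of tg-ArcSwe and tg-Swe is easier to obtain and suits your antibodies.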